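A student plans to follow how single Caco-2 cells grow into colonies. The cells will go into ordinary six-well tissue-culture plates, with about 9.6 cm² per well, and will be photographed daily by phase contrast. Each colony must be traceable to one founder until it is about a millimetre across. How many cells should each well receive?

Start from how the cells land. If N cells settle at random over an area A, the expected number of neighbours within a distance d of any one cell is πd²N/A. The chance of having none is therefore P = exp(−πd²N/A), which rearranges to N = −A ln(P)/(πd²).

Two colonies a millimetre wide touch when their centres are a millimetre apart, so d = 0.1 cm. Asking for 90% of founders to stay separate gives N = 9.6 × 0.105/0.0314, or about 32 cells.

Light seeding is a drawback when Caco-2 cells are read on gold nanocup 96-well plates. There, 10,000 cells per well give sparse signals, and the recipe is 20,000 on a 100 µg/mL polyethyleneimine coat, which outperforms bare gold, poly-L-lysine and collagen IV. Labs differ in their results, so that recipe needs a first-plate check against bare gold.

This student reads no plasmonic signal, however. Phase contrast shows individual cells, and crowding would erase the identity of the colonies. Seed about 30 well-dispersed cells per well on the usual plastic.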